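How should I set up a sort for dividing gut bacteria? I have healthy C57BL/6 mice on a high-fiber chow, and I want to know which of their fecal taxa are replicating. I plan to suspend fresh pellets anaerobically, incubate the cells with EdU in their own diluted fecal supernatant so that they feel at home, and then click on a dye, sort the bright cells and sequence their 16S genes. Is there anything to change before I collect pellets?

Change the medium. In diluted supernatant alone, these bacteria take essentially no EdU label, so you would have nothing to sort. Mix the supernatant 1:1 with autoclaved, reduced BHI containing hemin, and labeling will come close to what pure broth gives.

Wash and resuspend the cells in reduced PBS, dilute them 1:10 into that mixture, and give them 20 µM EdU for three hours at 37°C, all anaerobically. Run tubes without EdU alongside. Fix in 40% ethanol, click every tube with 5 µM far-red azide, wash, and counterstain with SYBR Green. Your labeled fraction is the positive count, less the clicked no-EdU background, divided by all DNA-stained cells. Measure it before reserving the sorter, because cohorts differ.

Sequence the positives, the starting community, the whole incubated community and the sheath fluid. Expect composition to shift during incubation, so calculate enrichment against the incubated sample. Some gut bacteria grow without labeling, so report enriched taxa as replicating in your medium, and do not call the missing ones dormant.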